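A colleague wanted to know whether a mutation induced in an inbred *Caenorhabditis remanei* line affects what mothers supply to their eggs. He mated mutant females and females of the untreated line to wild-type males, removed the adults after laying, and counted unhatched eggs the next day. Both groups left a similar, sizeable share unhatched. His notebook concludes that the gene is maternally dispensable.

The untreated line is losing embryos too, so matching it does not demonstrate health. He should add heterozygous sisters and retain the parent, since sisters alone could exaggerate the deficit. Next he should stage timed embryos, locate the parental arrest, and compare all three groups with and without embryos stalled there, reporting the fractions removed. Controls that then agree, with mutants differing from both, would support a maternal effect. Coinciding arrests require outcrossing or rescue. This reasoning comes from sparse fly evidence, so he must establish the worm's arrest stage himself.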